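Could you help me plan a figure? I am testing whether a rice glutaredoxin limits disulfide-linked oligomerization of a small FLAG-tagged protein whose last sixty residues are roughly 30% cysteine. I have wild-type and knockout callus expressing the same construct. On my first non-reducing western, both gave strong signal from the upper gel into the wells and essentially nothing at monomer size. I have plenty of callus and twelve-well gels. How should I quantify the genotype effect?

Blots like yours arise when almost every subunit has at least one disulfide tying it to an oligomer. Further bonds leave it in the same pool, so densitometry can return equal values for unequally crosslinked samples. Breaking every bond would erase the distinction too. You need to break only some, which should liberate the least connected subunits first.

1. Grind the callus without reductant and with N-ethylmaleimide present from the start, trying 100 mM. This limits oxidation in the extract. Should it bring your non-reduced lanes into a measurable mixture, you can quantify those directly.
2. Working in a fume hood, distribute each extract into SDS sample buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol. Keep the upper doses. Although 4% is about 0.57 M and fully reduces most proteins, it may be only a midpoint for yours.
3. Equalize protein concentration and incubation time, and heat the tubes together at 98°C for ten minutes. Uneven handling of an incomplete reaction can imitate a genotype effect.
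4. Put the ladder in lane 1, the zero-dose pair in lanes 2 and 3, and reductant-free untransformed extract in lane 4 to buffer diffusion. Fill lanes 5 to 12 with genotype pairs at rising doses. Replicates can wait.
5. Blot the whole gel with its wells. Divide each lane's oligomer signal by the sum of its monomer, dimer and oligomer signals.
6. Pick a dose giving distinct monomer and oligomer in wild type, and use it unchanged on independent callus preparations for your figure.

Evidence for this approach is limited and these doses are unvalidated, so verify that signal moves toward monomer with dose and that any genotype gap points the same way across mixed lanes. Disregard pairs stuck at either extreme. Estimate expression from the top dose only if the oligomers disappear. Label the result as reductant-resistant oligomer, because it does not measure the fraction present in living callus.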